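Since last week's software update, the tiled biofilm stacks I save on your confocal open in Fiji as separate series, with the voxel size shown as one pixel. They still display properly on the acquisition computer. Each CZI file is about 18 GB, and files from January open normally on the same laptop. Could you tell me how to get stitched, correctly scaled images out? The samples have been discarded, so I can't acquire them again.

Your data are almost certainly intact, and Fiji's reader probably just predates the new CZI files. Back up the originals first.

1. Enable the Bio-Formats update site in Fiji, update, restart and reopen through the Bio-Formats Importer, using a virtual stack.
2. If that fails, run Stitching in ZEN on the acquisition computer with Fuse Tiles selected. Export as OME-TIFF at the original bit depth, with BigTIFF enabled. This is the surest route.
3. If ZEN stitching is unavailable, export the tiles and use Fiji's Grid/Collection Stitching with your acquisition layout and overlap.

Whichever works, compare the x, y and z spacing under Image Properties with ZEN's Info tab, and type it in if needed. Don't borrow January's values, as the zoom or z step may differ.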